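Eight residues of linker between a DNA-binding protein and a nuclease can give no cuts where 33 work well, probably because the short linker cannot reach DNA. A map built from those cuts would show no binding.

Likewise, infected plants can look virus-free by small RNA sequencing, possibly because their defences dice too little viral RNA. In both, I notice, detection hangs on a further step that can fail independently.

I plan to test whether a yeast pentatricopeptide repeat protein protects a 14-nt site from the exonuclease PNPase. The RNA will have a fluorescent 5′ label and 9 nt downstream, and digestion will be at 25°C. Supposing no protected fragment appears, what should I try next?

A fragment needs more than occupancy, so its absence cannot tell me which requirement failed. Blocking an enzyme in motion is my counterpart to reaching or dicing, and I might abandon a site that is really bound.

PNPase that starts on a 3′ tail can carry on through the site, probably stripping the protein away. Apparently 8 nt allows this with one yeast protein. Not every lab sees it, so I'll compare substrates directly.

Whereas the linker needs lengthening, my RNA should be cut back to 0–1 nt after the site. I'll score intact RNA against an enzyme-free lane, confirm digestion with BSA substituted, and try a gel shift if protection still fails. Boundaries can wait for a tailed substrate and another enzyme, such as Dis3.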